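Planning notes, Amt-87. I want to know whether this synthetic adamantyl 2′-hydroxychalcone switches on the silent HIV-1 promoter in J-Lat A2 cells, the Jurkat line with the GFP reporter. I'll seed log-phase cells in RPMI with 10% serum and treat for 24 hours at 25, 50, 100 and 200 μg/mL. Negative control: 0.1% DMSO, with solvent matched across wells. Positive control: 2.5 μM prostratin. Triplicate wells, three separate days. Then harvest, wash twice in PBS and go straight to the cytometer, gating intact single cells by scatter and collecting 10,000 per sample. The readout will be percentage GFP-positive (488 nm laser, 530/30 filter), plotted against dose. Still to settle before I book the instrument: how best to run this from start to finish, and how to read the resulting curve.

Let's ask what else each ingredient does. The chalcone is coloured and greasy, so some will survive PBS washes in membranes. Could it mimic GFP? Simple 2′-hydroxychalcones absorb mainly below 488 nm and lose most of that energy without emitting. Stress adds some autofluorescence, but Tat feedback makes responding cells bright, so neither is likely to imitate them. Treated parental Jurkats will check this cheaply.

Next comes DMSO. At 0.1%, our top dose needs a 200 mg/mL stock, roughly half molar, which may not dissolve. Serum helps carry the compound while lowering its free concentration, but we could still see crystals or dying cells, and scatter gating misses some of the latter.

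So we check solubility first, raising DMSO to at most about 0.5% in every well if necessary. We treat for 24 hours, wash, add a far-red viability dye and promptly collect 10,000 live singlets, setting the GFP gate above the treated parental cells. Prostratin should give a distinct bright population and DMSO very few positives. If Amt-87 increases that bright fraction with dose, we read it as promoter reactivation. We plot viability alongside, since a plateau or fall accompanied by crystals or death reflects solubility or toxicity.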